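What does "off" mean at the bench? Yeast carrying a potent enzyme can grow poorly even with its gene repressed, while a supposedly inactive version inhibits growth when made in bulk. The likely explanation is that a little enzyme escapes repression and a little catalysis survives mutation.

Speech researchers meet something similar when they instruct software to erase the small variations in vowels played back to a speaker. Much of the variation remains, probably because the processing is imperfect. Both fields risk declaring a factor irrelevant when it was never fully removed.

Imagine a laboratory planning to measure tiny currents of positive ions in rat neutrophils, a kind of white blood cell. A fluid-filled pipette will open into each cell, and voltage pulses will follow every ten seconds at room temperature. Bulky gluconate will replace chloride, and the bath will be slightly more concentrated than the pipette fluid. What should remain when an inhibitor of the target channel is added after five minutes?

Predicting "nothing" requires two partial safeguards to be perfect, and a faint signal leaves little room for imperfection. The concentrated bath, like the gene switch, is meant to keep something inactive: a channel for negative ions that opens when cells swell. Gluconate, like the software, is meant to erase any remaining signal.

In mouse and human neutrophils, however, exchange with the pipette fluid opens that channel without swelling, and gluconate passes about one-sixth as readily as chloride. Rat cells probably behave similarly. If so, outward current will persist, inviting claims of a second, drug-resistant pathway for positive ions.

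The test is to restore chloride to the bath, correcting for the voltage offset this creates, and see whether outward current rises. If it does, the laboratory should include the anion channel blocker NPPB at 100 µM throughout, after confirming that it spares the target. Alternatively, it can use perforated-patch recording, which makes electrical contact through tiny pores and leaves the cell's contents largely in place.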